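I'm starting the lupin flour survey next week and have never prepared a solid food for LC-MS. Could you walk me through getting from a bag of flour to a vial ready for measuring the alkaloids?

I'd use an acidified methanol and water extraction followed by dilution, since lupin alkaloids are usually abundant enough to need no cleanup.

Mix the bag well, combine scoops from several places to make about 100 g, and mill it if coarse. Lupin is an allergen, so contain the dust. Weigh 1.00 g into a 50 mL centrifuge tube and add 20 mL of 50:50 methanol and water containing 1% formic acid. Vortex until no dry lumps remain, shake for 30 minutes, and centrifuge for 10 minutes at about 4,000 g.

Dilute 50 µL of supernatant with 950 µL of starting mobile phase, then pass it through a 0.2 µm hydrophilic PTFE filter into a vial. With this preparation, 10 ng/mL in the vial equals 4 mg/kg in the flour. Start with standards from 1 to 200 ng/mL. Keep the remaining extract cold, because lupanine often needs another tenfold dilution, and bitter lupin far more. If extracts stay cloudy, freeze them for two hours and spin again.

Include a reagent blank, a duplicate and a spiked flour in each batch, aiming for 70 to 120% recovery. Even sweet lupin contains alkaloids, so use chickpea or soy flour, checked as blank, for low spikes and matrix-matched standards. Try one flour this week to settle your dilutions.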